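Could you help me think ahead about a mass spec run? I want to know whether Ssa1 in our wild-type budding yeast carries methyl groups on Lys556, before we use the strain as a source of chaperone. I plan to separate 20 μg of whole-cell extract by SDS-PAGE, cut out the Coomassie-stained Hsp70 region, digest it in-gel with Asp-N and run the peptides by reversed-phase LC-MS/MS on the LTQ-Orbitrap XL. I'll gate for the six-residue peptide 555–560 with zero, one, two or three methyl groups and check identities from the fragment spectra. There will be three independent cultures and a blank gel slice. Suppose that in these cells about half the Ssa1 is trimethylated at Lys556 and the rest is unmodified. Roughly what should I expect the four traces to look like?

Expect two clear peaks of roughly similar area in each culture, one unmodified and one trimethylated (42.047 Da heavier), with similar retention times. The monomethyl and dimethyl traces, and all four in the blank, should stay at baseline.

Could the methylated peptide be selectively missed? That would require the forms to behave very differently. Asp-N cuts before aspartate, so it does not depend on recognising lysine as trypsin does. Trimethylation is stable and keeps the positive charge, so extraction and retention change little, and Ssa1 is abundant. Ionisation differences may shift the ratio from 1:1, but should not erase either peak. The fragment spectra should place the added mass on Lys556.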